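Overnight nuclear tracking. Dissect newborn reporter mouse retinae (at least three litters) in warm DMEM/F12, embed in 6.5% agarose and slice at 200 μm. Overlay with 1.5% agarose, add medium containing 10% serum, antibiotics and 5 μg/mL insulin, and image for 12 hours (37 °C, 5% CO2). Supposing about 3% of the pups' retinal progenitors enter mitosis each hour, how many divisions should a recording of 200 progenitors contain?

If I follow one progenitor, it first loses its circulation, spends some minutes in warm medium, and is then surrounded by agarose and sliced. I would worry about heat if the agarose were poured hot, but low-melting agarose cooled to near body temperature is harmless. Cells at the cut faces may be torn, while one a few layers deeper keeps its neighbours and its apical and basal attachments.

Would that cell stop cycling under the overlay? Dilute agarose passes nutrients freely, the slice is thin, and serum, insulin and neighbouring cells supply growth signals. Handling may pause it briefly, but losing a whole hour would cost only about six divisions. Halving the count would take sustained arrest, which I think unlikely here. The supplied rate implies a cycle of roughly 30 hours, so most cells dividing during the recording were already in S or G2 at dissection and are largely committed. For the same reason, their daughters will not divide again within the movie.

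I therefore expect 200 × 0.03 × 12, or about 72 divisions, roughly six per hour. Around 60 to 85 would be unsurprising, provided the 200 cells lie below the cut surface and stay in view.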